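An electrophysiologist might reasonably take a low synchrony score to mean that a neuron ignores rhythmic stimulation. But a cell firing faithfully at both crest and trough also scores near zero, because the calculation sets opposite phases against each other.

A plant breeder might equally dismiss a resistance gene because disease ratings stay high. Yet virus levels and yellowing may have dropped sharply, with stubborn leaf curl holding the rating up. Each index compresses distinct responses, allowing one to hide another.

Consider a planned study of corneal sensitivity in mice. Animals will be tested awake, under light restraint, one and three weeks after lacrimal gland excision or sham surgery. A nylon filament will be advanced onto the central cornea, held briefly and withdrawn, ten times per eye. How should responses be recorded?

Pressure and withdrawal are separate phases, like crest and trough, and surgery might affect them as unequally as the gene affects leaf symptoms. In rats at one week, limited evidence shows that frequent release blinks can disguise reduced pressure responses as hypersensitivity. In mice this is only a suspicion.

To settle it, score pressure and release separately in a blinded video pilot. Choose a force that makes controls blink on about half the presses, and start with a one-second hold and a half-second release window. Compare with equally long unstimulated periods. If release blinks prove rare in both groups at both times, a simple count will serve. Otherwise, measure sensitivity from closures beginning during contact, and list release-only and combined scores separately.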